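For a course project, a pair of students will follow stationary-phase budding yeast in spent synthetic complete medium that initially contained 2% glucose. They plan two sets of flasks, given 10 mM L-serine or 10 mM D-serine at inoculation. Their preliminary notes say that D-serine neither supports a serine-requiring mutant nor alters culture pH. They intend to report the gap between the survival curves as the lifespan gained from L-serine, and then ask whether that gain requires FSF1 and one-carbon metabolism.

Reporting that gap as the whole gain would probably underestimate it, because 10 mM D-serine can itself extend lifespan.

**Question 1. Which design and calculations would give the right answer?**

The students need untreated flasks, plus replicate cultures with each isomer at 5, 10, 20 and 30 mM. At every concentration, they should compare mean lifespans with confidence intervals. Total gain is L minus untreated, control activity is D minus untreated, and the stereospecific advantage is L minus D.

They should predict that D will overlap untreated at 5 mM and lie between untreated and L from 10 mM upward. Support for this ordering is limited to one strain and medium, so the series also checks where their own threshold lies.

**Question 2. Why don't the preliminary notes establish that D-serine does nothing?**

Each observation addresses just one way of acting. Failure to rescue a biosynthesis mutant in dropout medium, which they should check up to 30 mM, excludes nutritional replacement but leaves degradation and other activity open. Unchanged pH argues only against protection through reduced acidification. Acetic acid needs a separate assay, since it need not track pH, and osmotic effects need an osmolarity-matched control. D-serine's mechanism is unknown, so even a string of negative checks cannot replace a survival comparison with untreated cells.

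**Question 3. How should they test the genes?**

They should first treat SHM1, SHM2, MTD1 and FSF1 deletion strains at a concentration where only L-serine works, probably 5 mM, and then repeat at higher concentrations. Loss of FSF1 should block the benefit at 5 mM, merely weaken it at 10 mM and leave much of it at 30 mM, so one dose could mislead. Every mutant needs its own untreated baseline, because some deletions already lengthen life. Finally, glucose restriction should still extend each mutant's lifespan, showing that it remains capable of living longer.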